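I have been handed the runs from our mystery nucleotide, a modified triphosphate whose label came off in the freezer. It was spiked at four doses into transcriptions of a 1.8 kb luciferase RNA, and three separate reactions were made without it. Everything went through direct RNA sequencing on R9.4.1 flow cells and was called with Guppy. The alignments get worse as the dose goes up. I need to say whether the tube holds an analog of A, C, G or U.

A quick tally by reference base could make me wrongly report uridine. With this pore and caller, U is already the shakiest call, and it can gain the most mismatches even when C is modified.

So I will compute mismatches / (matches + mismatches) at each well-covered position, subtract that position's mean in the unspiked reactions, and rank the differences. My candidate is whichever base is enriched in the top 5% against both the bottom 5% and the whole transcript. Support for this is narrow, so I should also try a known analog.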